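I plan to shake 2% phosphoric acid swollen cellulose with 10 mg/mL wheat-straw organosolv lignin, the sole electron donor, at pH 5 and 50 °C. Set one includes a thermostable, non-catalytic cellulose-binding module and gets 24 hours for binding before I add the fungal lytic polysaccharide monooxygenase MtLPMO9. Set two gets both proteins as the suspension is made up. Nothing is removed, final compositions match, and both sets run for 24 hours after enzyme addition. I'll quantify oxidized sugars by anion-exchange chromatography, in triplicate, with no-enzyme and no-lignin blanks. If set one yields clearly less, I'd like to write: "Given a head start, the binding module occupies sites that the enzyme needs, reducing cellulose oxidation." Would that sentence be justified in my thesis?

The sentence requires the binding module's head start to be the only relevant difference between the sets. Final compositions match and the enzyme works for 24 hours in each, so dose and reaction time are accounted for. Triplicates estimate scatter, while the blanks establish background and dependence on lignin.

The histories of the mixtures differ, however. When the enzyme arrives in set one, the lignin has already been shaken for 24 hours at 50 °C. In set two it is fresh. This matters because lignin is a reactant. It reduces the enzyme's copper, and its reactions with oxygen can supply the hydrogen peroxide that drives cleavage.

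A day of warm shaking could oxidize its most reactive phenolics, release soluble reductants or change the peroxide supply. Phenolic autoxidation is slower at pH 5 than in alkali, and 10 mg/mL is a large amount, but activity may depend on a small, accessible fraction, so neither fact excludes an effect. Accumulated peroxide could also accelerate or inactivate the enzyme. Meanwhile, lignin has an extra day to deposit on the cellulose, and the swollen cellulose has time to aggregate.

The size and net direction of these effects are unknown, but several could lower the yield with no binding module present. Neither blank would reveal this, because one lacks the enzyme and the other lacks its electron donor. A clearly lower yield in set one would thus have two live explanations: prior binding and an aged suspension.

Separating them requires measuring what the waiting period does alone. Even then, product yields would support site occupation without directly demonstrating it.

The sentence is therefore not justified by the present design. Run both schedules without the binding module as well, and express each set's yield relative to its matching control. If proportional inhibition is clearly greater in set one, write: "Pre-incubation with the binding module reduced cellulose oxidation more than simultaneous addition, consistent with competition for binding sites."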